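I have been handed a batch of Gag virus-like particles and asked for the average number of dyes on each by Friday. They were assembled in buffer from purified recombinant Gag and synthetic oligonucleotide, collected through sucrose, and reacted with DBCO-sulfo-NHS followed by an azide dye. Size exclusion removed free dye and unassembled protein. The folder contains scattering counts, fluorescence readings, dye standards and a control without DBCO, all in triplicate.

Could another particle be holding this dye? That is a concern with Gag particles harvested from cell culture, where extracellular vesicles co-purify and can take nearly all of an amine-directed label despite being outnumbered. These were assembled from purified components, however, so there were no cells shedding vesicles into the preparation. A mock-vesicle control would have nothing to represent.

The ordinary calculation therefore applies. I will subtract the no-DBCO reading, convert fluorescence to dye molecules per millilitre, divide by particles per millilitre, and report the mean with its replicate error.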